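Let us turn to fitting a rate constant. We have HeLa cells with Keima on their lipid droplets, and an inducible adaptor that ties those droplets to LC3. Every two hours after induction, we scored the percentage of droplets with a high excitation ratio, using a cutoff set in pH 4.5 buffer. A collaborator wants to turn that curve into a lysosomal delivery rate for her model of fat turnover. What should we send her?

Hold off on fitting. Lysosomes forced to take lipid can become less acidic, hiding deliveries just as induction peaks, and your buffer cannot reveal that. At each time, classify lipid-stained droplets by three-dimensional LAMP1 enclosure. Measure the Keima-positive fractions among enclosed droplets, s, free droplets, b, and all droplets, p. Lysosomal residence is (p − b)/(s − b); if s nears b, count enclosures instead. Then measure surface LAMP1 and released triglyceride, because exocytosis would make even the corrected curve understate her rate. These effects are known mainly from synthetic tethering, so let your own measurements decide.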